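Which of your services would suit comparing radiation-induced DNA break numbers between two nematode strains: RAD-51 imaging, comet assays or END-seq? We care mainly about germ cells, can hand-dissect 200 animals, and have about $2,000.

RAD-51 imaging is the best fit, because it identifies germ cells by stage, needs few animals and is the likeliest to fit $2,000. I can't provide lab services or quotes, so confirm prices with your facility.

- Split your 200 animals across two strains, three conditions and three replicates, giving about eleven per group.
- Use age-matched young adults, either untreated or fixed one and eight hours after irradiation. Around 20 Gy is a sensible start, but check in the first replicate that foci remain countable.
- Score the same gonad zone blind in at least five gonads per group, subtract each strain's baseline, and compare replicate means.

RAD-51 marks repair intermediates, so a difference could reflect loading or clearance as well as break number. Equal doses should produce similar initial breakage per genome, and the two time points help distinguish poor loading from slow repair. Report your counts as foci, since in C. elegans mid-pachytene, induced foci at one hour may number only about a third of the predicted breaks. That yield varies between labs, so check it in your reference strain.

A neutral comet assay is the better follow-up if one strain cannot load RAD-51, although it loses staging and isolating germ nuclei takes practice. END-seq is a poor match because it typically needs millions of cells, random radiation breaks give no peaks, and replicates would probably exceed your budget.

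Doing the staining yourself and counting in Fiji leaves most of the money for antibody and microscope time.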